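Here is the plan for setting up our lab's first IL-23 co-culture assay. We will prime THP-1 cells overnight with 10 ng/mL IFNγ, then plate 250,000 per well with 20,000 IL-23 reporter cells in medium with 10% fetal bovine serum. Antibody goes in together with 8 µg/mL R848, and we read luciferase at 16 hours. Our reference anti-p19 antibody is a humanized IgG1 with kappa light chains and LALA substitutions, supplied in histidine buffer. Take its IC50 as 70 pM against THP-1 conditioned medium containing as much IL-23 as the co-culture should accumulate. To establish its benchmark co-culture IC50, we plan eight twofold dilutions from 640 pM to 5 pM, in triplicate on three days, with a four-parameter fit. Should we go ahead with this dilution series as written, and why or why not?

What would this series show if 70 pM carried over exactly? With a Hill slope of one, inhibition would run from 5/(5 + 70), about 7%, to 640/(640 + 70), about 90%. That brackets the midpoint but barely approaches either plateau, and a four-parameter fit must estimate both. Replication cannot supply the missing ends.

Could the antibody itself misbehave? IFNγ raises FcγRI on THP-1 cells, but LALA greatly reduces Fc receptor binding. Histidine buffer will be diluted to insignificance, and kappa chains pose no problem here.

Could there simply be more IL-23 to neutralize? The conditioned medium was matched to the expected accumulation, so I have no reason to assume so.

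Does the same amount mean the same exposure? Not necessarily. The 70 pM value describes a fixed, well-mixed pool of cytokine. In co-culture, producers outnumber reporters by 250,000/20,000, or 12.5 to one, and lie right beside them. Fresh IL-23 may reach a receptor before antibody captures it. Assuming an association rate of 10⁶ per molar per second, capture at 640 pM takes about 1/(10⁶ × 6.4 × 10⁻¹⁰), or 1,600 seconds, whereas diffusion to a neighboring cell takes seconds. Antibody could therefore neutralize the bulk medium while local signaling persists, pushing the IC50 upward, possibly beyond the top dose.

Should you go ahead as written, then? No. I would keep the triplicates and three days but use twelve fourfold dilutions from 1 µM, ending at 1,000,000 pM/4¹¹, about 0.24 pM. I expect an IC50 above 70 pM, though I am only moderately sure of a shift and cannot predict its size. I am confident that the original range is too narrow for a first benchmark. My one precaution is a matched LALA isotype control, so that inhibition at the highest doses can be attributed to p19 binding.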